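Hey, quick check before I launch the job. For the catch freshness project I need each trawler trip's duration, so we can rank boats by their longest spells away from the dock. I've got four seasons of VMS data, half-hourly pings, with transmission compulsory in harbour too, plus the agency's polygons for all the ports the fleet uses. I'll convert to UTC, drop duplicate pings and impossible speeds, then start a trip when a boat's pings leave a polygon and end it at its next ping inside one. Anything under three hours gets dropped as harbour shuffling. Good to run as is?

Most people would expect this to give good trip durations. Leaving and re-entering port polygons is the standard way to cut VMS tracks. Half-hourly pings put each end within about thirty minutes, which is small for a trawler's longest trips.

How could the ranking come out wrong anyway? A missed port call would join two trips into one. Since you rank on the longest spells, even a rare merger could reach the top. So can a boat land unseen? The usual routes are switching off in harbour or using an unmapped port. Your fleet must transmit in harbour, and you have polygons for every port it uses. That deals with unmapped ports. But does a duty to transmit mean that the pings exist? No. A unit can lose power or signal at the berth whatever the rule says, and your method keeps a trip open until it sees a ping inside a polygon.

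What would one silent call do? Two three-day trips with two days alongside would become an eight-day spell. Your filters remove bad pings and short trips, so it would pass them all. Each boat has four seasons in which this need happen only once. You could end up blaming a boat for stale fish when it merely has a patchy transmitter. Experimental findings, though limited so far, suggest that such silences are fairly common even under compulsory reporting.

Could you just drop trips with gaps? That would discard real long trips too, so the calls need recovering.

I wouldn't launch yet. List the gaps near ports, and find those where the boat vanishes inbound and returns outbound. Subtract the steaming time to the dock and back, using distance over transit speed. If that leaves time for a stop, split the trip and use those steaming times to set arrival and departure. Then check the top-ranked trips against landing receipts or logbooks. A landing in the middle of one means it still needs splitting.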